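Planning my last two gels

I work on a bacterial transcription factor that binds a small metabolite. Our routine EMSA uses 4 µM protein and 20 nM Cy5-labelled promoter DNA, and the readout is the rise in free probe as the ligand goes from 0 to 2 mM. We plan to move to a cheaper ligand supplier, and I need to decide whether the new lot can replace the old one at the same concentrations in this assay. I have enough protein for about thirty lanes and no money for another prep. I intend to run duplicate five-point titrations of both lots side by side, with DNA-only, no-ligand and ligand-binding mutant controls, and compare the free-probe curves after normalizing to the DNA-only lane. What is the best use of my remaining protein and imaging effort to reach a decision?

Your two titrations in duplicate take twenty lanes, which leaves comfortable room for the controls on two gels. The DNA-only lanes use no protein, and the mutant lanes don't draw on your wild-type stock, so you should have a few reactions left over.

With 4 µM protein and 20 nM DNA, the midpoint of the curve need not equal the ligand's binding constant. The protein will take up some ligand, and much of the protein may have to be occupied before any probe comes free. Ligand can also separate from the protein during the run, allowing some rebinding. Those things would matter if you wanted an affinity, but both lots face the same conditions, and you only want to know whether they behave alike in this assay.

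Probe that leaves the shifted band could end up in a smear or stay in the well, which would make the loss of that band hard to interpret. You are measuring the free band against the DNA-only lane, so you already avoid counting those as release. A cheaper lot could also bring enough acid, salt or other impurity at 2 mM to disrupt binding nonspecifically. Your ligand-binding mutant covers that, because it should stay bound when release depends on the ligand pocket. A lot containing appreciably less active compound should show up as a curve displaced towards higher concentrations, and your routine curve already tells you where the responsive range lies.

Duplicates won't establish equivalence to within a few percent, but I am fairly confident they will reveal a difference large enough to affect routine use. Go ahead as planned, with one full titration of each lot and the controls on each gel, including the mutant at the top concentration of each lot. One unsaturated Cy5 scan per gel is enough. If the curves agree about as closely as your duplicates do and the mutant stays bound, switch suppliers.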